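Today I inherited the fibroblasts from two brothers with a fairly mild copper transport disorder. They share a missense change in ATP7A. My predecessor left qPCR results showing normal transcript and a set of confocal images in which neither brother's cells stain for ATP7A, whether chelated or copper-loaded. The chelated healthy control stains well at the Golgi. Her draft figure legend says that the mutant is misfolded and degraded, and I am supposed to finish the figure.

What have we actually measured? We know only that no compartment holds enough ATP7A to rise above background. At endogenous levels the antibody mostly reveals the crowded trans-Golgi pool, so the brothers could have a full complement spread thinly. With normal RNA I should favour that explanation, although the precedent is small and I need to test it.

The missing panel is a Western blot. I will load equal total protein from both brothers, healthy fibroblasts and an ATP7A-deleted line. If their bands are normal, the legend becomes "present but not concentrated in the trans-Golgi network". I cannot specify vesicles or plasma membrane without fractionation or surface labelling.

If the bands are faint, I will sequence RT-PCR products across the mutated exon, since qPCR could have missed skipping. Correct splicing would make instability plausible, and I would then blot cultures grown at 30 °C and 37 °C together, looking for recovery in the cooler ones.

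Their mild disease would fit a dispersed, partly active pump, but it proves nothing. I am removing "degraded" until I have the blot.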